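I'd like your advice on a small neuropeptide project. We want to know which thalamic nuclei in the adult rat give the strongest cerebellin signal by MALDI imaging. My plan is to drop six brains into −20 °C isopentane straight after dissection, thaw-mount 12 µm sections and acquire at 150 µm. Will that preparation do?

How much preparation matters depends on the peptide. Many enkephalins, dynorphins and tachykinins give half their attainable signal or less unless the fresh rat brain is heated to 95 °C before freezing, probably because peptidases cut them after death. Cerebellin, your only target, is detected about equally with or without that heating, so your preparation suits the question. Keep dissection times consistent, store the six brains at −80 °C and compare the nuclei at matched section levels. Go ahead with isopentane freezing.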